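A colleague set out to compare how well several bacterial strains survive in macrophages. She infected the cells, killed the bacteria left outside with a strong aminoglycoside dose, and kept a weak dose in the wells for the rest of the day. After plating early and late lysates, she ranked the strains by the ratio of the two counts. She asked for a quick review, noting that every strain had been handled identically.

The ranking needs a repeat without the weak dose. Macrophages take up aminoglycosides by pinocytosis, and hours of exposure can reduce intracellular counts even at a concentration that does little in medium. Identical handling does not cancel this, because sensitive strains lose more. An entire apparent survival difference can arise this way.

She should find the lowest dose that kills every strain in culture medium within two hours and apply it for just two hours after infection. She should then wash three times with warm drug-free medium, lyse the baseline wells, and incubate the others with no antibiotics, including penicillin and streptomycin. Survival is the final colony count divided by the baseline count.

To detect extracellular growth, she should plate supernatants after washing, partway through, and before final lysis. Their counts per well must remain small beside the lysate counts. Otherwise, she needs a better kill and washes, medium changes, or a shorter incubation.

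No established correction can rescue the original numbers. Parallel wells with and without the weak dose would reveal its effect on her strains.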